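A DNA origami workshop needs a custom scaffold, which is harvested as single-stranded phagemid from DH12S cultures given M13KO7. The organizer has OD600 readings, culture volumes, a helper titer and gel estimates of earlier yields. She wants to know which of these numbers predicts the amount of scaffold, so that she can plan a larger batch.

At infection there are N = OD600 × 8 × 10⁸ × mL cells. With m phage per cell, random adsorption ideally infects the fraction 1 − exp(−m). If later growth contributes little, yield is proportional to N × [1 − exp(−m)]. The bracket reaches 0.95 at m = 3, leaving only N worth raising. Therefore, infect the entire final volume near OD600 0.6, where yield levels off several-fold above that from 0.05–0.1. Avoid subsequent dilution, which can erase production. The mechanism is unproven and laboratories disagree, so check density and dilution effects by gel.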